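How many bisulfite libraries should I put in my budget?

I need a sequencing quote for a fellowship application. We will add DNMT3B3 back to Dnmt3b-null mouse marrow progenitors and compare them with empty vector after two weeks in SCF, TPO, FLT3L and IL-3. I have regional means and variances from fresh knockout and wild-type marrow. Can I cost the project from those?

Most people would enter the fresh wild-type mean W minus the knockout mean M into a power calculator. That buys too few libraries. Your cells still have DNMT3A, which culture probably keeps abundant, so even empty-vector cells partly remethylate. Calculate power against C = M + f(W − M), where f is the share of the gap closed in a two-week empty-vector pilot. Lacking one, budget for f = 0.5, which means roughly four times the libraries at equal variance. That value is a cautious guess on thin evidence, so cost the pilot too.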